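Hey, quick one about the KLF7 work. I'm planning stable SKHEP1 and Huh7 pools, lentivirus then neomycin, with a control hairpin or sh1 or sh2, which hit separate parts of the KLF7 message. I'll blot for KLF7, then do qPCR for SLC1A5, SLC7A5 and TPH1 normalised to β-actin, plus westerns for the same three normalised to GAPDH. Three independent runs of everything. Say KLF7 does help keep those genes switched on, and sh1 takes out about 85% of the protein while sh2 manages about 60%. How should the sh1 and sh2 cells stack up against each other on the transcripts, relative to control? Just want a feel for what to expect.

Let's put the remaining KLF7 on the board: control has 100%, sh2 has 40% and sh1 has 15%. Suppose, as a rough illustration, that half of each gene's transcription depends on KLF7 and responds proportionally. We then get about 0.70 of control for sh2 and 0.58 for sh1. Timing is on our side, since neomycin selection takes a week or two while these messages should turn over in hours to a day or so.

Could the response saturate? If the binding sites are half occupied at normal KLF7 levels, our rough figures become 0.79 and 0.63, which keeps the order. For sh2 to show nothing, KLF7 would need to be in considerable excess, and we have no reason to assume that. The practical limit is resolution: those gaps between hairpins are only about 0.3 of a qPCR cycle, close to ordinary run-to-run scatter. TPH1 may be the noisiest if its expression is low.

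We should also ask whether a hairpin might silence something else that moves these genes. Seed-mediated effects are real and could shift an individual transcript by tens of percent, enough to blur the ranking for one gene. But the hairpins target separate sequences, so mimicking KLF7 loss across three genes in two lines would take an unlikely coincidence. Your design already covers that reasonably well.

So we expect control highest, sh2 intermediate and sh1 lowest for SLC1A5, SLC7A5 and TPH1 in both lines. As a rough feel, think 0.6–0.8 of control for sh2 and 0.4–0.65 for sh1, with the actual depth depending on the gene and line. The transcripts will probably fall less than KLF7 itself, an occasional near tie between hairpins would be unsurprising, and the westerns should follow in the same direction.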